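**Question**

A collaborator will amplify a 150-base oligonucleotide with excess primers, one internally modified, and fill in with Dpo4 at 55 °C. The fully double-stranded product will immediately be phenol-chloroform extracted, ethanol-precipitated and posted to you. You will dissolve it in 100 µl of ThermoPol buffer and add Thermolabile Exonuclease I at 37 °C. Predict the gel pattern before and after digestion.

**Model answer**

One might fear losing the product, but it is double-stranded and Exonuclease I digests single strands.

The plan resembles those in which an earlier reaction continues through a later incubation, converting starting material into unwanted products. In an untreated bypass mixture, Dpo4 can extend primers that pair at 37 °C into digestion-resistant dimers, so polymerase and dNTPs must go first unless primers are undetectable.

That conversion requires an active polymerase. Phenol-chloroform extraction denatures and removes proteins, including thermostable ones, so nothing here can extend the primers.

Expect product and any co-precipitated primer before digestion, and full-length product alone afterwards. Proceed normally with 0.5 µl of exonuclease for 4 minutes at 37 °C. Hold on ice until the block reaches 80 °C, heat for 1 minute, and column-purify.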